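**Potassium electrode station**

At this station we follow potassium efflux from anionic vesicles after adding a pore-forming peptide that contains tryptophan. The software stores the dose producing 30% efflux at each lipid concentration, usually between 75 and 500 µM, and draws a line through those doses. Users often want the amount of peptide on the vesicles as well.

1. Treat the line's binding parameters as apparent, because efflux can overstate partitioning severalfold despite good fits. Evidence is sparse, so check spectroscopically.
2. Record blank-corrected tryptophan spectra across your peptide and lipid concentrations under electrode conditions, because partitioning can vary non-monotonically with both.
3. Fit two log-normal bands to separate free from blue-shifted bound peptide, taking the free position and width from a vesicle-free standard.
4. Multiply the standard's concentration by the sample-to-standard free amplitude ratio to obtain free peptide. Subtract this from the total, since the remainder is bound.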